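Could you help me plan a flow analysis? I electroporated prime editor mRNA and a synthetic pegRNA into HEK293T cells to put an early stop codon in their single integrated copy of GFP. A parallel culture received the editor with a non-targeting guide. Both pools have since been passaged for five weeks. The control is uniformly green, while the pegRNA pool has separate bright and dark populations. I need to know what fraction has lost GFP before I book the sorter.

You can compare the two pools directly.

That comparison needs more care in the first few days after delivery. A nickase targeted to a reporter can lower its protein without writing an edit, even when the mRNA is unchanged. At that stage, you would measure the background using the same pegRNA and a nickase lacking reverse transcriptase. Your editor arrived as RNA five weeks ago, however, and has long since been degraded and diluted away. That extra control is unnecessary here.

1. Run both pools with identical settings, and gate on live single cells.
2. Set the GFP-negative gate using cells that carry no reporter.
3. Record the dark fraction in each pool. If the control has almost no dark cells, the fraction in the pegRNA pool is your answer.
4. Divide the number of dark cells you want by that fraction, and bring extra cells to cover sorting losses.

Report the result as the percentage of GFP-negative cells. Indels can also turn a cell dark, so sequence the target if you need the percentage carrying the exact stop codon.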